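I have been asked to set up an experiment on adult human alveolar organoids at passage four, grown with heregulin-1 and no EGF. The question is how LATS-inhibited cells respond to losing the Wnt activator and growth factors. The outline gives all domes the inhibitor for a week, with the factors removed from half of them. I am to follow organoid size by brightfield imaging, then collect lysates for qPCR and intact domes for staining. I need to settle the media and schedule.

Seeing withdrawal and a LATS inhibitor together makes me pause. That combination gives small, compact, vacuolated organoids, which can be hard to break into undamaged cells. It is a problem when someone wants a supply of live alveolar type 1-like cells and removes the factors only because the recipe says to. AGER comes on in complete medium too, so for that job I would keep the factors, watch the digestion and count the survivors.

Here, though, losing the factors is the variable under study. If I put them back, my two arms would be identical. Reduced growth is part of the response I am meant to measure, and so is any decline in health, which I would chiefly expect withdrawal to explain. None of my readouts needs dissociation, either.

These are my steps.

1. I will seed matched domes from one preparation and expand them for 10 days in complete medium.
2. I will image them all for a baseline, then assign wells to the two arms at random.
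3. I will rinse both arms alike. One will get complete medium and the other will get medium without the Wnt activator and growth factors.
4. I will give both the same concentration of inhibitor for 7 days, feeding every 2–4 days on the same schedule.
5. At each feed, I will image the same domes, measure their organoids and score vacuoles.
6. At the end, I will lyse some domes directly for qPCR and fix the others intact for AGER and SFTPC staining.
7. I will compare the arms within each preparation, expecting AGER in both, with smaller organoids and loss of SFTPC staining after withdrawal.

The outline suits the question, so I will withdraw the factors as written.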